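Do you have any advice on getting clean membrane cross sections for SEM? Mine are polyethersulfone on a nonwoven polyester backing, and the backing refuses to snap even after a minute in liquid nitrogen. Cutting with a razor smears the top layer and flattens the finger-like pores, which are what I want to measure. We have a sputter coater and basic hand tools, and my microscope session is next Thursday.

Peel off the backing and fracture the polyethersulfone on its own. Polyester nonwoven stays tough in liquid nitrogen, so longer cooling won't help.

1. Cut several strips about 5 by 25 mm. Lift a corner of the backing with fine tweezers and pull it away, keeping the membrane flat. Wetting can help, and a few leftover fibers are fine.
2. Nick one edge and soak the strip in ethanol or isopropanol for five minutes, since filled pores usually give a cleaner break.
3. Blot lightly and submerge in liquid nitrogen until the vigorous boiling stops, then wait another minute. Wear eye protection and work with good ventilation.
4. Snap it at the nick while submerged, using two precooled tweezers with insulated grips. Dry overnight in a desiccator.
5. Mount it fracture edge up against a vertical stub or small metal nut with carbon tape, leaving about 1 mm protruding.
6. Sputter 5 to 10 nm of gold or platinum, ideally from two angles, and start imaging at 3 to 5 kV.

If peeling tears the fingers, lay the membrane face down and score only the backing under a magnifier. Freeze it, bend it with the membrane side outward until that layer cracks, and snip the remaining fibers from behind. This is also the better method for showing the full thickness.

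If neither works, press a new, chilled razor straight through a soaked, frozen strip from the backing side, then look for undamaged stretches. For an intact interface, ask your facility now about cooled ion milling or embedding and microtomy.

Try peeling and scoring by Tuesday and check under a light microscope, where a good edge looks crisp, with no stretched lip. Bring three pieces from each method. Measure away from the nick with the face square to the beam, and report finger widths as apparent values, since the fracture rarely passes through their centers.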